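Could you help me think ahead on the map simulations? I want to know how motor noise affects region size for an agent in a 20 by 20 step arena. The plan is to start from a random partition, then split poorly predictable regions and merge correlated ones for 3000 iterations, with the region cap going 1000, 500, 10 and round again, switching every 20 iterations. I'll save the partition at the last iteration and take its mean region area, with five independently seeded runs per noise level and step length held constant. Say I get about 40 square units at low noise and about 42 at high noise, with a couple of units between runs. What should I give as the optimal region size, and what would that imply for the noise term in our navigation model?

I'll start with what fixes the mean area. The arena covers 400 square units, so mean region area is simply 400 divided by the number of regions. An area of 40 means ten regions, and 42 means about nine and a half on average. Ten is also the lowest cap, which makes me want to check when the partition is saved.

One cycle of 1000, 500 and 10 takes 60 iterations, and 3000 iterations is exactly 50 cycles. The last iteration therefore ends a 20-iteration stretch with the cap at 10. Provided the cap is enforced, the mean area cannot then be below 40, whatever the noise. The other two caps would allow areas as small as 0.4 and 0.8, so the snapshot comes just after a squeeze of up to fifty- or a hundredfold.

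Could the agent happen to prefer about ten regions anyway? That is possible, but any preference for 20, 50 or 200 regions would give the same reading, and sitting at the limit under both noise levels strongly suggests that the cap is binding. The small difference doesn't rescue it. One extra merge, from ten regions to nine, raises the area to 44.4, so two such runs out of five give about 42 and the scatter you describe.

I wouldn't give an optimal size from these runs, or conclude that the noise term is small or unnecessary. The 40 is almost certainly 400 divided by the cap, and it could conceal a large noise effect. I'd log region count and predictability and decorrelation at every iteration, then finish each run with a high, nonbinding cap until the count settles, since 20 iterations may be too few to recover. I'd check that the settled size survives changing the caps, or compare map quality across fixed region counts on fresh trajectories. Only a size that passes that check should be used to fit the noise term.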